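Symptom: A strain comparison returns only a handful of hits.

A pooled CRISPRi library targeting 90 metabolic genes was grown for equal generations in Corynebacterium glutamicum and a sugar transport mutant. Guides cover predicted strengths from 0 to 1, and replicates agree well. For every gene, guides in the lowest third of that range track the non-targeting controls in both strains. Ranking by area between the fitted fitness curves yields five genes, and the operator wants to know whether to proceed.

Proceed with the area ranking. Area becomes misleading when a gene is so sensitive that even weak guides deplete it heavily, squeezing any strain difference into the bottom of the strength range. That situation calls for also comparing fitted fitness at zero strength and merging the hit lists.

Here, weak guides are harmless in both strains, so the curves start together at control fitness and the extra comparison would add little. Confirm that each gene's mean difference between curves has a 95% interval excluding zero, record its direction, and retest the five individually.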